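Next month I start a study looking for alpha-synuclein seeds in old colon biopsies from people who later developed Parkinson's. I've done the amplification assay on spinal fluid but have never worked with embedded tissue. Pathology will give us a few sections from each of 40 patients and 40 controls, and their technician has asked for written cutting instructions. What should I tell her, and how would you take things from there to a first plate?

Ask for unstained, unheated sections in tubes, cut so that nothing carries over between patients. I'd send her this:

1. Use a fresh blade and gloves for each block, with disposable forceps, and clean the holder between blocks. Ethanol alone won't remove seeds, so use 1% SDS, then water and ethanol.
2. Discard the first section or two, then change to another new blade, since the first may have picked up seeds from the block's surface. Cut three 10 µm scrolls if the block allows, each into its own coded low-binding tube. Avoid the water bath.
3. Cut one adjacent 4 µm section onto a slide, to check how much submucosa is present.
4. Intermix cases and controls, record the order, and cut a blank wax block after every ten.
5. Note block age, biopsy site and fixative, and store tubes dry at room temperature.

Keep the study samples untouched until the method works on spare material. Ask now for fixed Lewy body brain, surplus control colon and, ideally, colon from confirmed Parkinson's cases. These are starting conditions for that pilot:

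1. Dewax with two 10 minute xylene washes, rehydrate through 100%, 95% and 70% ethanol, and rinse in PBS. Spin at each change, since tiny fragments are easily lost.
2. Homogenise in about 50 µL PBS per scroll, using disposable pestles or beads.
3. Seed 2 µL of neat, 1:10 and 1:100 extract in quadruplicate under your CSF conditions, running longer because fixation slows seeding.
4. Include positive brain alone and spiked into control colon, plus control colon alone, wax blanks and your usual CSF controls.

If brain works alone but fails in colon, you have inhibition, so dilute further. If fixed brain itself is weak, compare heat retrieval or brief proteinase K digestion on spare sections. Choose the conditions that best separate positives from control colon, fix your cutoff, then run the study blinded. Expect some true cases to be negative, because gut deposits are patchy and biopsies are shallow.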